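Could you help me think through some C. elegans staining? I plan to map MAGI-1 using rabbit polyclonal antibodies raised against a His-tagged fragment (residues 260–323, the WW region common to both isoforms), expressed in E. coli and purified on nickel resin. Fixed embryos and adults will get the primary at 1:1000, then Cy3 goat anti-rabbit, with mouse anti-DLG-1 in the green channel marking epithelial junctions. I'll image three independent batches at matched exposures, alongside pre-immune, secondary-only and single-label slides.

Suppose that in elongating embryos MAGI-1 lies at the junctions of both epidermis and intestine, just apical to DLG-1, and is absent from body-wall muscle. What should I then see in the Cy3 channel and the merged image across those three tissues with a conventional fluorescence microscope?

Let's ask what the immune serum contains that the pre-immune serum lacks. Besides MAGI-1 antibodies, it may have antibodies against the His tag and co-purified E. coli proteins, so we can't assume those backgrounds cancel. Antibacterial antibodies could light up food in the adult gut, but elongating embryos haven't fed, so our prediction is unaffected.

Could we also detect other WW proteins? To change the map, one would need to share accessible epitopes and be abundant enough to rival concentrated junctional staining at 1:1000. A shared fold alone makes that possible but not likely. Embryos lacking both MAGI-1 isoforms would confirm specificity.

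Then we have resolution. Neighbouring junctional domains lie roughly 100 to 300 nm apart, against about 250 nm lateral resolution and considerably worse axial resolution, so their images will overlap substantially.

We should therefore see Cy3 outlining epidermal cells and tracing the junctions flanking the intestinal lumen, with only background in body-wall muscle. In the merge, both epithelia should show largely yellow or orange junctions, perhaps with a red apical fringe in favourable side views, outward in epidermis and lumenward in intestine. Muscle should show neither junctional signal. That yellow is fully compatible with MAGI-1 lying just apical to DLG-1.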